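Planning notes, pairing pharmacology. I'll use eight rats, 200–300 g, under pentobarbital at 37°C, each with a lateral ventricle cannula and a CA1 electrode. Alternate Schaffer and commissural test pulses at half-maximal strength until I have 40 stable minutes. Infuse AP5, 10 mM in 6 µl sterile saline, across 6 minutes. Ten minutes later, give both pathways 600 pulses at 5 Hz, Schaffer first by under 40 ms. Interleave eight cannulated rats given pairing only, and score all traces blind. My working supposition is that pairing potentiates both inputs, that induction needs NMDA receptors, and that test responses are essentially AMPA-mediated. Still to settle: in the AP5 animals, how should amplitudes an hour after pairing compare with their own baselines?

AP5 competes with glutamate at NMDA receptors, preventing the calcium entry that triggers this kind of potentiation while leaving AMPA transmission essentially intact. The infusion delivers 60 nmol. Diluted into a few hundred microlitres of cerebrospinal fluid, that is roughly 200 µM. Tissue levels will be lower, but tens of micromolar are generally enough, and the hippocampus borders the ventricle. Pairing starts ten minutes after infusion and lasts two minutes, so the drug should be present during induction.

My comparison rats receive no infusion, so could the saline itself prevent potentiation? It would have to injure or appreciably disturb CA1. Six microlitres is only about 2% of the cerebrospinal fluid volume, and 1 µl per minute is below the rough rate at which a rat produces that fluid. It is also isotonic and enters the ventricle, and both groups have the cannula. This is too mild a disturbance to be a plausible cause of complete block.

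If my supposition holds, test responses should be little changed by the infusion, and pairing should fail to induce potentiation in either input. Later clearance of AP5 will not reveal a hidden increase, because the trigger was blocked when it was needed.

At one hour, I therefore expect both Schaffer and commissural amplitudes in the AP5 rats to be about 100% of their own baselines, within ordinary recording variation, while both remain elevated in the pairing-only rats.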